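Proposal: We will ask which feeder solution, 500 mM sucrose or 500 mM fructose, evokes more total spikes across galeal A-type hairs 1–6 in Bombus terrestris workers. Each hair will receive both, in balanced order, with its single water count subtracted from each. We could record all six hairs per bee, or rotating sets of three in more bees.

Review: Order effects are the obvious objection, but the balancing answers it. I paused longer over the blank, since one with activity of its own shrinks whatever is measured against it. In bacterial capture assays, for instance, control particles can be stickier than test particles, so subtracting them understates capture.

Hairs 4–6 fire more to water, and solutes suppress those unsortable spikes, which is why thresholds should come from hairs 1–3. But that error matters only when the answer depends on the distance from water. Yours is a difference in total firing between two sugars, and the shared water count cancels exactly.

Record all six hairs, which gives each bee's complete total. Leave three minutes between contacts, and analyse the paired sucrose–fructose difference with no positions excluded.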